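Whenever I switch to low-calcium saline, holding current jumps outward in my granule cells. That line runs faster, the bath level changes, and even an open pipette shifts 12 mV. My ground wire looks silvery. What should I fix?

Fix the ground first. A silvery wire has lost its chloride coating, so its potential shifts with immersion depth and solution composition. A 12 mV shift with an open pipette confirms an artefact, and it changes the voltage your cells actually see. Across 1 to 5 GΩ, that alone would move the holding current by about 2 to 12 pA.

Clean the wire with fine abrasive paper, rinse it, and leave it in household bleach for 15 to 30 minutes until it is evenly dark grey, or replace it with a sintered Ag/AgCl pellet. Rechloride the pipette wire while you're there. Ideally, put the ground in a separate well of 3 M KCl and connect it to the bath through a bridge of 2 to 3% agar in 3 M KCl, which isolates it from both level and chloride changes. Keep the bridge tip well submerged near the outflow so leaking KCl is carried away from the cells.

Next, match the flow rates. Collect from each line for a minute and adjust reservoir heights or clamps until they agree within about 10%, typically at 1.5 to 2 mL/min. Set the suction so the level stays steady.

To check, put normal saline in both lines and switch with an open pipette in I=0. Any remaining shift points to flow, level or a stray ground path, such as spilled saline under the chamber. Then repeat with low-calcium saline, using a pipette filled with 3 M KCl to minimize its own junction potential. Aim for about 1 mV or less. If only the real solution causes a shift, check the bridge and remake the saline, since removing a couple of millimolar calcium chloride should contribute less than 1 mV.

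Repeat the affected recordings rather than subtracting 12 mV, because the offset is unlikely to have been constant. You may find it was hiding a small inward current.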